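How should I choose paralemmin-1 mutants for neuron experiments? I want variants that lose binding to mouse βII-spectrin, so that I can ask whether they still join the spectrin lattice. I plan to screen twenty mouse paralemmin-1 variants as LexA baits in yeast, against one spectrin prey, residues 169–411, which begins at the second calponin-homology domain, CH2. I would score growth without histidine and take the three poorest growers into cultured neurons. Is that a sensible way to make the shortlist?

Change the prey to 185–411 before you screen. Your 169–411 gives only a weak signal even with wild-type paralemmin-1, leaving little room to distinguish a modest defect from a severe one. It retains the first helix of CH2, which suppresses the signal, possibly by helping to mask the site. Removing that helix makes the signal strong. Restoring CH1 will not help, because 1–411 gives no signal.

1. Put 169–411 and 185–411 in the same vector. Test them side by side with wild-type bait and with empty bait vector. A cut prey that grows with empty vector must be discarded. The shorter 231–349 works almost as well and can be put through the same controls as a replacement.

2. Blot for both preys. If the one with whole CH2 is scarce, fix its expression before describing the difference as inhibition. With similar levels and clean controls, proceed with 185–411.

3. Test all twenty variants against that prey, with wild type on every plate. Pair each bait with empty prey vector too, and blot the baits so that missing protein is not mistaken for lost binding.

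4. Spot equal cell densities on 0, 1, 2, 5, 10, 20, 50, 100 and 200 mM 3-aminotriazole. Without it, weak and strong interactors can look alike. Rank variants by the highest concentration that permits growth.

5. Seek confirmation with intact spectrin, for example by co-immunoprecipitation. If wild type is also negative there, that does not exclude binding, because the site may be masked or extraction may disrupt the complex.

6. Treat lattice recruitment as a separate measurement. Paralemmin-1 lacking exon 8 gives no yeast signal, yet it joins and remodels the neuronal lattice when overexpressed.

Take the three well-expressed variants that lose the most signal against 185–411 into neurons, and compare them with wild type at matched expression.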